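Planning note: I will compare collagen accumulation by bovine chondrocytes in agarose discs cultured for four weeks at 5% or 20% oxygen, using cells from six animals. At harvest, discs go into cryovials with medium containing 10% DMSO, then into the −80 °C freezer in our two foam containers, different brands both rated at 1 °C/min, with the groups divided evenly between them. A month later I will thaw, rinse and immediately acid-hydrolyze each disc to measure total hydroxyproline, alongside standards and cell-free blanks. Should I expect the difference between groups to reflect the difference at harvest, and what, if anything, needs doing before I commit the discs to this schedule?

The measured quantity is total hydroxyproline per disc, so storage can distort the comparison only by adding it, removing it or changing its detection unequally between groups. Hydroxyproline is stable for a month at −80 °C, where both collagen synthesis and enzymatic breakdown effectively stop.

The two oxygen levels might leave cells with different tolerances to freezing. That would matter for a viability assay or further culture, but these discs are hydrolyzed immediately after thawing and rinsing. Collagen yields the same hydroxyproline whether the surrounding cells survived or not. Ruptured cells could release some procollagen, but that pool is small beside four weeks of accumulated matrix.

Oxygen could also affect collagen crosslinking, and hence how much is free to wash out. However, the discs have already spent four weeks in medium, so readily diffusible material has largely been escaping all along. A brief exposure to DMSO medium and a rinse will not appreciably extract fibrillar collagen trapped in agarose. Even ice damage to the gel's structure leaves its hydroxyproline content intact.

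The containers are different brands, but they have the same rated cooling rate, and the groups are divided evenly between them. Any real difference in cooling is therefore balanced, as well as having little bearing on an amino acid measurement. Residual medium is reduced by the rinse, while background color from hydrolyzed agarose is common to both groups and represented in the cell-free blanks. Variation among the six animals is already present at harvest and is not altered by storage.

The measured difference should reflect the difference at harvest, with negligible risk of a meaningful storage artifact. The discs can be committed to the schedule as written.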